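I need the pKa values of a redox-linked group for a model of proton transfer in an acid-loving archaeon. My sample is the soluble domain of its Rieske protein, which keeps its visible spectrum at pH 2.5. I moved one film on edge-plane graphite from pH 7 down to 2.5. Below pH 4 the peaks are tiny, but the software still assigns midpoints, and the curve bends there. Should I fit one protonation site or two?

Hold off on either fit, because the bend coincides with the loss of your wave. Graphite may inactivate a protein at a pH it tolerates in solution, and fitting the remnant could turn that damage into a false pKa. Distortion of the adsorbed protein is a likely explanation, though the evidence for that mechanism is limited.

Drop the collapsed points and retire that film. Prepare a separate film for each of pH 5, 4.5, 4 and 3.5, stopping when recovery fails. Scan each at pH 7, at its test value, and back at 7. Calculate recovery as final over initial baseline-subtracted peak area. Compare it with a film put through equally timed exchanges of pH 7 buffer.

Fit only pH values with clear waves and recovery matching that control. If the bend lies outside this range, report its pKa as undetermined and keep it out of your model. You could try another electrode coating, establishing its range afresh. A partner protein might relay electrons at lower pH, but mediated peak positions depend on kinetics and cannot supply your missing midpoints.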